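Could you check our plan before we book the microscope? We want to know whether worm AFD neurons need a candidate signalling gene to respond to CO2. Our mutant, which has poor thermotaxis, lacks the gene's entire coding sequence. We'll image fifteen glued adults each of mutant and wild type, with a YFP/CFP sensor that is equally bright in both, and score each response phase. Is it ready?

Most people would ask about movement, but gluing and ratio imaging should take care of that.

What caught my eye is that one mutant represents life without the gene. That fails when disabled machinery keeps working a little, so that its output seems not to need it. In yeast, an enzyme with a damaged active site can still block growth when abundant, probably through leftover catalysis. And in AFD, the promoter allele tax-2(p694) keeps a late CO2 rise that the null loses, although nobody knows whether leftover expression is why.

For that trap to operate, the mutant must be able to make some product. Yours has no coding sequence, so it is already the true null that a promoter allele would need beside it. Run the two genotypes at matching settings, and score the dip, late rise and removal spike separately, as planned.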